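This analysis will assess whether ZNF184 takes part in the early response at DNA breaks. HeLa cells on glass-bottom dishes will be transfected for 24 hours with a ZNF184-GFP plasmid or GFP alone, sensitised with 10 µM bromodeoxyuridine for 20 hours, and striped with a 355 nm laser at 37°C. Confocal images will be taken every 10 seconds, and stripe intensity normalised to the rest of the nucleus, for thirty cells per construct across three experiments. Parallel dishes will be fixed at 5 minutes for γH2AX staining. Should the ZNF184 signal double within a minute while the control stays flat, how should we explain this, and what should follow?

Bromodeoxyuridine sensitises DNA to 355 nm light, so the laser produces strand breaks, along with some base damage, in a defined track. Proteins that bind those lesions or the surrounding chromatin accumulate there, and normalising to the rest of the nucleus corrects for expression level and general bleaching.

Could the stripe brighten simply through the tag or an optical effect of irradiation? GFP alone receives the same sensitisation and laser dose, so it would brighten too. A flat control sets that explanation aside.

A doubling within a minute, consistent across the three experiments and with γH2AX stripes confirming damage, will therefore be read as rapid recruitment of ZNF184-GFP to damaged chromatin. This supports a part for ZNF184 in the early response. We will report peak enrichment and time to half-maximum, treating each experiment as a replicate.

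The next step will be to find what recruits it. That speed is typical of proteins drawn in by poly(ADP-ribose), so we will repeat the imaging with a PARP inhibitor and after PARP1 depletion, with ATM inhibition for comparison. Deletion constructs will show whether the zinc fingers are required, and staining will check that endogenous ZNF184 behaves likewise. Finally, to learn whether recruitment matters for repair, we will deplete ZNF184 and measure γH2AX clearance and survival after ionising radiation, with rescue by the full-length protein.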